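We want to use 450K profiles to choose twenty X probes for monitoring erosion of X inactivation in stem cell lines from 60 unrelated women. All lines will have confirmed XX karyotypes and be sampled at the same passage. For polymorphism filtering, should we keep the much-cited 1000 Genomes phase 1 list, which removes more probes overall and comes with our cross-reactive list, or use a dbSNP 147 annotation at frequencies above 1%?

Loss of an X in culture is the first thing many would raise, and your karyotyping deals with it. Look instead at how you are ranking the options, which is by their total size when you will use only one slice. A screen can be severe overall and do nothing within a particular class. Sharing authors with a screen that does reach that class is no assurance, since the two may draw on different inputs.

Your slice is the X, so autosomal exclusions buy you nothing. If variant-affected X probes remain, they may even look like attractive markers because they vary so much between lines. A donor's allele that lowers apparent methylation could then be scored as erosion, and a good line thrown away.

Take the dbSNP 147 annotation. Polymorphic lists are inconsistent in their sex-chromosome coverage, and the longer one here, Chen 2013, flags no X or Y probes. Its cross-reactive companion does cover both, and you can keep using that. Reference version probably contributes to the discrepancy, although the lists also use different criteria.

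Before picking markers, match the files you actually download to the manifest and count their entries chromosome by chromosome. At your threshold, the newer annotation should flag roughly 150–180 of the 11,232 X probes. Prefer a definition that considers the last five bases and the extension site. Remove the flagged probes, record the version and count, and select your twenty from the remainder.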